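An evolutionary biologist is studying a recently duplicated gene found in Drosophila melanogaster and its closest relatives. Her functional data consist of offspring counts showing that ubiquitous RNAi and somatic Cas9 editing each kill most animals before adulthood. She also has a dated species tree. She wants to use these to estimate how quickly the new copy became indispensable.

Dating indispensability assumes that losing the gene kills. Yet observed death combines gene loss with reagent damage, and two reagents can kill through different side effects. Their agreement therefore leaves the assumption untested. Remove the reagent contribution by counting flies carrying two independent, sequenced germline null alleles, at the same temperature, against Mendelian expectations. If they die, ideally with rescue confirming the cause, proceed to dating. If they live, remove the target contribution by running each reagent in nulls alongside wild types. Continued killing indicates an artifact, and protection suggests compensation.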